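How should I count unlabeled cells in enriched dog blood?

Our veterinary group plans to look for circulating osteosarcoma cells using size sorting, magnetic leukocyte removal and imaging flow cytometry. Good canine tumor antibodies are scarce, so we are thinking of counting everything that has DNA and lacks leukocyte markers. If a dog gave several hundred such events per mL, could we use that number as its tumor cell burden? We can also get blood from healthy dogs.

Look for bare nuclei and count them separately before assigning any of those events to the tumor. A DNA dye stains a nucleus whether or not a cell surrounds it, so a free nucleus without leukocyte markers meets your definition perfectly.

In healthy and melanoma human blood, sorted at a 3.8 µm cutoff and depleted with CD45/CD16/CD66b, bare nuclei are the largest class of nucleated background, at roughly half. Their share in dogs is unsettled, so treat them as a candidate and get your own figure.

1. Process healthy dog blood exactly as you will process patient blood. Match the handling, since some nuclei may come from cells broken along the way.
2. Examine brightfield and DNA images of about 100 marker-negative events. Bare nuclei appear as DNA-filled objects without cytoplasm.
3. If many look like that, add fluorescent concanavalin A and confirm that it selects them. Expect them to be positive for it and negative for lineage markers.
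4. For each study sample, concentrate the product 50-fold to about 100 µL. Stain with DRAQ5, concanavalin A, any usable tumor marker, and dog-reactive leukocyte, erythroid and megakaryocyte antibodies. The human panel uses CD45/CD16, glycophorin A and CD41 for those three lineages. Image without further preparation.
5. Gate DRAQ5-positive, tumor-marker-negative events. Score those with concanavalin A alone as bare nuclei.
6. Assign each blood lineage by its own stain, with the other three absent. Megakaryocytes need continuous CD41 and a matching brightfield appearance, because speckled CD41 indicates adhering platelets.

Leave all nuclei without cytoplasm and all identified blood cells out of your burden estimate. Report the remaining intact, marker-negative cells as unclassified candidates per mL, next to the same count from your healthy dogs.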